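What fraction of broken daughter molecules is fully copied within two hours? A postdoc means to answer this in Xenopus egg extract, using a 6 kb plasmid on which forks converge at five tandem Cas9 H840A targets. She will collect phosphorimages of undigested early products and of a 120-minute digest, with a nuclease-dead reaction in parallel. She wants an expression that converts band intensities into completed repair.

The natural first move is to follow the loss of linear DNA, but breaks can disappear without detectable synthesis. Count daughters instead.

If a fraction f of plasmids suffers collapse, each yields one linear and one circular daughter. The linear share of monomers is thus L/(L + C) = f/2, giving f = 2L/(L + C). Unrepaired daughters contribute no intact target-spanning fragment. That fragment's signal S, normalized to an unnickable fragment and the dead control, therefore has a baseline B = 1 − f/2, adjusted for replication efficiency. Repair per collapse is approximately (S − B)/(f/2).

The substrate matters more than the algebra. In this extract, five H840A targets collapse forks efficiently yet give no detectable rise above B. One target collapses them poorly but gives a detectable, highly variable rise. Five enzyme-free nicks protected from resealing by Tet repressor give control-level synthesis.

She should therefore solve the expression for the array and a one-target plasmid side by side, repeatedly, characterizing any off-size products. If the array repairs less, she should take her estimate from one target or protected nicks.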